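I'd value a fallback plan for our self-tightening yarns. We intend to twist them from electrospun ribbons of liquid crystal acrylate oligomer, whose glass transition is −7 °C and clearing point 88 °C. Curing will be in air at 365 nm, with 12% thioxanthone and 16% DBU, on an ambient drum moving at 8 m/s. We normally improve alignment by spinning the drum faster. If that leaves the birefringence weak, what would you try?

Extra drum speed puts more order in, but your material has no way to keep that order until it reacts. Wherever a stretched fluid awaits a chemical set, the outcome depends on the setting time compared with the relaxation time. Cooling, the obvious next move, lengthens both, and needn't improve the ratio.

In your ribbons, the comparison is between acrylate gelation and the mesogens losing their common direction. If gelation lags, the fibers can lie neatly parallel while their interiors are poorly oriented. You could spend weeks on speed and voltage and still have yarn that barely tightens.

I would suspect slow curing, and heat the drum. For these oligomers, collection at roughly 50 °C can improve molecular alignment and keep the fibers better defined. The probable reasons are quicker propagation, more mobile chain ends and less inhibition by oxygen, although faster drying may contribute. Support is limited, and 50 °C is not an established optimum.

Return to 8 m/s, confirm 0.4 W/cm² of UV, and bring the surface to 50 °C with an infrared lamp. Make heated and unheated ribbons from one solution. Before twisting any, wash them in dichloromethane and compare them by electron and polarized microscopy. Then check the better ribbon by X-ray scattering, aiming for a Hermans orientation factor of 0.5–0.7.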